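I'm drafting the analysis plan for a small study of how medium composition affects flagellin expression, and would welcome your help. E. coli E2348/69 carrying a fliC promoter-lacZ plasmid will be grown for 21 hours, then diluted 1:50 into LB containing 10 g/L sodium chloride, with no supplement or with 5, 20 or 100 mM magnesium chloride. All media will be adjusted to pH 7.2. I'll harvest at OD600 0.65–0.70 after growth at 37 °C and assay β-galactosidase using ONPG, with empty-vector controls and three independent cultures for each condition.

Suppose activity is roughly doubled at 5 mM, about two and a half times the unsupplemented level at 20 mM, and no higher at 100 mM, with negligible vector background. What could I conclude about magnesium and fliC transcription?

Your readout reflects active β-galactosidase per unit of cell density, so it is worth asking what could raise it without magnesium affecting the promoter.

Chloride is one candidate, but your LB already contains about 170 mM. Adding 5 mM magnesium chloride supplies another 10 mM, only about 6% more, with a similarly small change in osmolarity. By contrast, magnesium rises from roughly 0.1 to 0.2 mM to about 5 mM, some 25- to 50-fold. A chloride or osmotic response would have to double activity over that tiny first step, then do nothing more when a further 160 mM chloride is added between the top two doses. That is implausible, whereas a saturating magnesium response fits well.

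The enzyme itself also uses magnesium, so carryover could in principle raise its activity. However, standard Z buffer already supplies about 1 mM, enough to activate it essentially fully, so carryover should not produce a doubling. Resuspending the pelleted cells in that buffer also prevents magnesium phosphate turbidity at the highest dose. The negligible vector background excludes a meaningful contribution from native lacZ.

You could reasonably conclude that magnesium supplementation increases fliC promoter activity, as measured by this plasmid reporter, about twofold at 5 mM and levelling off at about 2.5-fold by 20 mM under these growth conditions. The result would not tell you whether the effect is direct or acts through upstream flagellar regulators, or whether flagellin protein and motility rise with it.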